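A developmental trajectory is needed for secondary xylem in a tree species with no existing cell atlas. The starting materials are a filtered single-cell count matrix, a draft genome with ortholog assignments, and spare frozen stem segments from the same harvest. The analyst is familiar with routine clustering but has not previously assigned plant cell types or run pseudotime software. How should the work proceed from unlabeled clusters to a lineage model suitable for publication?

I would annotate clusters, fit Slingshot to the cambial and xylem cells only, and validate the order in the frozen stems. Annotation deserves most of the effort, because pseudotime software will connect whatever it receives.

1. Check the clusters. Remove doublets with scDblFinder and confirm that clusters appear across replicates. Flag those dominated by wounding or protoplasting genes, and integrate only if batches separate.

2. Assign provisional identities using several markers each. Start with WOX4, PXY and ANT for cambium, ATHB8 and expansins for early xylem, VND6/7 and XCP1/2 for vessels, NST1/SND1 for fibers, photosynthesis genes for rays, and APL for phloem. CESA4/7/8 mark secondary wall formation generally. Check ambiguous orthologs with gene trees, and expect tracheids instead of vessels and fibers in conifers.

3. Confirm the endpoints. If possible, laser microdissect rays, vessels and fibers from the frozen stems and correlate their transcriptomes with your clusters. SAMap or ortholog-based correlation with published Populus data also helps identify rays, while AspWood profiles indicate developmental position.

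4. Choose the root. Peeling bark can remove most initials, and poplar rays can also express WOX4 and PXY, so rooting on these genes risks reversing the ray lineage. This may not hold in your species, so check that your root favors division genes over photosynthesis genes. If ambiguous, leave direction open.

5. Fit the trajectory. Subset the cells and recompute about 2,000 variable genes and 10 to 20 principal components. Run Slingshot on those components, since UMAP distorts distances. Analyze rays separately because they have their own initials.

6. Find changing genes. Use tradeSeq on raw counts, starting with six knots. Division should precede expansion, wall deposition and cell death.

7. Test stability. Vary the clustering, omit each replicate in turn, and compare with Monocle 3, or PAGA if connectivity is doubtful. Report only branches that persist.

8. Validate in tissue. Localize six to ten genes, including new markers, by in situ hybridization. Include tangential sections, since signal near the cambium could be rays. If freezing has damaged the anatomy, use qPCR on serial tangential cryosections. Reserve some stem for bulk RNA sequencing to flag isolation-induced genes.

For publication, show the marker evidence, replicate contributions, gene trends and spatial validation, and deposit the code and ortholog table. Describe the lineage as inferred, and note that dead mature cells are absent and thick-walled stages underrepresented.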